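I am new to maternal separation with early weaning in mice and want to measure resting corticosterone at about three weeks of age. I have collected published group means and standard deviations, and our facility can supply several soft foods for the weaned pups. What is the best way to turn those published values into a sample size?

The usual approach is to shrink a published effect for safety and use any convenient soft food, but the food can decide whether the effect exists. Moistened chow tends to leave weight and corticosterone near normal. Low-protein, vitamin-free recovery gel alone lowers weight and raises corticosterone, perhaps through malnutrition. No discount converts one into the other.

Choose the diet first. For adequate nutrition, use chow and consider behavior or stress reactivity as your outcome. For a resting rise, gel has better support, but call the model combined separation and nutritional stress, and agree on humane endpoints for poor growth. When replicating, match the formulation, amount, feeding window and chow access.

The evidence comes from one strain at one age, so pilot each candidate diet against normally reared controls with several litters each. You then need about 16 × (SD/difference)² litters per group, using the standard deviation of litter means, for 80% power at two-sided α = 0.05. If the difference is near zero, reconsider the diet or outcome.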